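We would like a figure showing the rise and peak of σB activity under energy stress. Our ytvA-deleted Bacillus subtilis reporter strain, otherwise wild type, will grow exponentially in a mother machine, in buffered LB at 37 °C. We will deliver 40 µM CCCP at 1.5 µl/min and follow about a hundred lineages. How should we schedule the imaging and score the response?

Choosing when to stop is risky if the schedule comes from something faster than your subject. Mouse stem-cell models of the blood-brain barrier seem leaky when tested at two days, as human ones are, because they take a week to tighten.

For that error to arise here, you would need a slow responder. Mycophenolic acid produces one: at 60 µg/ml, the signal is only half-maximal at about 190 minutes, and must be scored hours later on its sustained plateau. You are using 40 µM CCCP, in the very conditions where half-maximum comes at about 20 minutes and the response is transient.

The usual short recording is right. Measure the tubing delay with dye, collect baseline frames, and image every 5–10 minutes from arrival through the rise and fall. Subtract each lineage's baseline and score the brief peak.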